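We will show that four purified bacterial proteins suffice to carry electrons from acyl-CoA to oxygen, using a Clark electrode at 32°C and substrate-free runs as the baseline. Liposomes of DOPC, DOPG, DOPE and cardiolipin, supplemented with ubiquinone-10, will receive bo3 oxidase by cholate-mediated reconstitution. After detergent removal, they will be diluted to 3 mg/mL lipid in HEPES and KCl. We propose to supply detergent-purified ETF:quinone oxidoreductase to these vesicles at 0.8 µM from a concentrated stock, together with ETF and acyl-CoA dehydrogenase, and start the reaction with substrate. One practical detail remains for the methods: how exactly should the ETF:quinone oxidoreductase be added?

Where does this enzyme need to end up? It must meet ETF in solution and ubiquinone-10 in the bilayer. That quinone is too hydrophobic to come out to it. ETF:quinone oxidoreductases generally bind one face of a membrane, so adding it to finished vesicles makes sense. Including it during reconstitution could hide some inside, away from ETF.

Will the accompanying detergent dissolve the vesicles? I have about 4 mM lipid. If the stock holds 1 mM detergent and is diluted a hundredfold, only 10 µM arrives. That is far too little. Slight proton leakiness would not stop oxygen consumption either. Is there enough surface? About 5,000 lipids per enzyme should be ample.

What happens to the protein during that dilution? Its detergent disperses into the buffer and lipid, exposing the hydrophobic patch. That patch can bind a vesicle, the tube wall or another enzyme molecule. Predilution in plain buffer offers only the last two. A single bolus also creates a brief pocket of concentrated protein that is losing its detergent, which favours aggregation.

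Would the baseline reveal that loss? No, because substrate-free runs would look the same either way. I would just see a weak rate and might wrongly doubt that four proteins suffice. I cannot say how readily this enzyme aggregates, but I consider it the main avoidable risk.

I would therefore add it straight from the concentrated detergent stock into the liposome suspension, in several small portions, mixing gently and immediately after each. Five portions about a minute apart, reaching 0.8 µM in total, are a reasonable starting point. I would then allow about ten minutes at 32°C for membrane binding. After that, add ETF and the dehydrogenase, record the baseline and start with substrate.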